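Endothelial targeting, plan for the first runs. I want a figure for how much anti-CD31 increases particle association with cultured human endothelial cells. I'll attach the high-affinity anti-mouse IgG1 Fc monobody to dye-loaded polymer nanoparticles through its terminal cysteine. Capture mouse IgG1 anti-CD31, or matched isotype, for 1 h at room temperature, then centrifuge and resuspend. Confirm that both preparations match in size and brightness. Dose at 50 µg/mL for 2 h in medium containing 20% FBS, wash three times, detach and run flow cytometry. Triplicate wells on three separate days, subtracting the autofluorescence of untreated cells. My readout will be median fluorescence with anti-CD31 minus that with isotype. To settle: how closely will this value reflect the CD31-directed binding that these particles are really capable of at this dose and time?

My first question is whether the antibody stays on, since it is captured noncovalently and then spends two hours in serum. Displacement would need a competitor that recognizes the monobody. FBS contains little immunoglobulin compared with adult serum, and that is bovine IgG, which a binder selected for mouse IgG1 Fc is unlikely to bind well. There is no competing mouse IgG1 in the medium, and albumin has no particular reason to occupy the site.

Spontaneous dissociation remains possible, but the interaction is high-affinity, and an antibody that lets go on a densely coated surface can readily rebind a neighbouring monobody. Each particle also carries many antibodies and attaches through several at once. A large fraction would have to leave early in the incubation to change the answer much, and I would expect only a modest loss here.

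I also wonder about detachment, because prolonged trypsinization could release particles still on the cell surface. However, multivalent anti-CD31 particles are internalized by endothelial cells, so over two hours at 37 °C a good share should be protected. Brief, gentle or enzyme-free detachment should keep the remaining loss small.

The subtraction itself is sound. Both preparations have the same core, linker and antibody subclass, and their size and brightness are confirmed to match. The isotype therefore accounts fairly for nonspecific sticking and uptake, and autofluorescence cancels in the difference.

I expect the value to reflect closely the CD31-directed association these particles can achieve at 50 µg/mL over two hours in this medium, with anti-CD31 clearly above isotype and no major underestimate from antibody stripping. I would run it as planned and report it as specific cell-associated fluorescence, which includes both surface-bound and internalized particles.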